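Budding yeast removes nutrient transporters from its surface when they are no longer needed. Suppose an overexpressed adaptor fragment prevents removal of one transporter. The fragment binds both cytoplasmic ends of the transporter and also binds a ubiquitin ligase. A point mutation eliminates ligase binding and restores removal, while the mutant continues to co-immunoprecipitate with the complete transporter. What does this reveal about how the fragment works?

It reveals only that the residue is needed for inhibition. One end of the transporter may be enough to carry it onto the beads, concealing a broken contact at the other.

The essential experiment is to precipitate the normal and mutant fragments with transporters lacking each end in turn, beside the complete protein. Use the inhibitory construct itself, because selectivity can change with fragment length. The ligase interaction earns the credit only if both contacts persist. If the mutant misses a deletion that the normal fragment recovers, inhibition may require that contact, the ligase or both.

Three further tests narrow the choice. Disabling each transporter-binding surface shows which is dispensable. Assaying shorter fragments for binding and inhibition shows whether inhibition can occur without the ligase. Deleting the suspected transporter region shows whether sensitivity depends on it, as long as baseline removal stays measurable. Another cargo of the same ligase serves as a control for general disruption.

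Such precipitations are qualitative, and they leave affinity and direct contact undetermined.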